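In the Drosophila germarium, where egg production begins, RNA interference (RNAi) against piwi or Yb with the c587-Gal4 driver depletes the target protein in cap cells, although the driver's GFP reporter marks only escort cells and early follicle progenitors. Relying on GFP therefore misses some depleted cells. Cap and escort cells both support germline stem cells, so stem cell loss could originate in either or both.

After room-temperature rearing and a week at 29°C, the targeted protein is essentially undetectable in cap and escort cells. For piwi, rearing at 18°C and shifting only adults to 29°C for a week keeps germaria looking nearly normal until the shift, but cap cell Piwi still ends up reduced.

The likely explanation is that adult cap cells have enough Gal4 activity for RNAi but too little for visible GFP. Alternatively, depletion may persist from larval precursors, where c587 is also active.

Cap cell depletion isn't established for other targets, so check each one. Also check other somatic drivers and the neighboring terminal filament cells.

1. For each RNAi hairpin, stain for the target protein in knockdown and driver-only ovaries on your temperature schedule, before and after the shift.

2. Identify cells independently of Gal4. The PZ1444 marker labels cap and escort cells, which differ in position and shape.

3. Compare each cell type with the same type in controls, because cap cells normally have less Piwi than escort cells. Confirm that control staining is clearly above background, or you could miss a loss.

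If GFP-negative cells match controls at both times while escort cells lose the protein, keep the narrower map for that hairpin. If their staining is reduced at either time, count them as affected. If it is low before the shift, stain flies carrying the hairpin without Gal4 to test for leaky expression. Replace a leaky hairpin. Otherwise, first try adding Gal80ts, which inhibits Gal4 at cool temperatures, and restain at both times to see whether it spares those cells.

Germ cells keep their Piwi under c587-driven piwi RNAi, as GFP predicts. When germ cells keep the protein, concluding only that the gene is needed in somatic cells holds whichever somatic type is responsible. Germline piwi RNAi with heat-activated (flip-out) nos-Gal4 leaves somatic cells Piwi-positive. However, some GFP-negative germ cells lose Piwi for an unknown reason, so stain there too.

To name a single cell type when several are depleted, try a more selective driver and verify its specificity by staining. Until then, attribute the phenotype to one or more of the cell types that lose the protein.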